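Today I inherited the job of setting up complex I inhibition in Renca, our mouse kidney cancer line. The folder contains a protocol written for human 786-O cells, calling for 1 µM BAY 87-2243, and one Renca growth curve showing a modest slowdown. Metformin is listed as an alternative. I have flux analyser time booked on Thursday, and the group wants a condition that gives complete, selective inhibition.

A quick sign-off on that growth curve could label cells as fully blocked when most of their respiratory capacity remains. Growth can slow well below the respiratory IC50, and mouse cells may need some twenty times the human dose of this compound. A difference in ND1 at the binding site might explain that, but the idea rests on docking and very few lines. I need Renca's own number.

1. I'll titrate from submicromolar levels to at least 20 µM. As a backup, I'll bracket 200 nM EVP 4593, whose dose tends to move much less between models.

2. I'll read basal oxygen consumption, then add inhibitor, oligomycin, FCCP and rotenone with antimycin A. FCCP needs its own titration beforehand. Any metformin wells need 24 hours of preincubation because it enters slowly.

3. I'll calculate (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate) and pick the lowest dose giving about zero. This is the decision that matters most. Basal respiration could fool me, since metformin can erase it at a fraction of the fully blocking dose.

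4. I'll make stocks to suit. If the answer is 20 µM, staying at 0.1% DMSO means a 20 mM stock, and I must check that it dissolves.

5. I'll treat parental Renca and matched NDUFS3 knockouts for 72 hours, supplying pyruvate and uridine so the knockouts can grow. For each, inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Inhibited knockouts mean off-target activity, which the concentration alone cannot tell me. Metformin may fail here even before it blocks fully.

6. I'll permeabilize cells and confirm that ATP synthesis from pyruvate and malate collapses while succinate still supports it.

In supplemented high-glucose medium, I expect slower growth with little apoptosis. Widespread caspase activation would make me suspect another target, though I couldn't assume that under nutrient restriction. Whatever dose I settle on applies only to culture.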